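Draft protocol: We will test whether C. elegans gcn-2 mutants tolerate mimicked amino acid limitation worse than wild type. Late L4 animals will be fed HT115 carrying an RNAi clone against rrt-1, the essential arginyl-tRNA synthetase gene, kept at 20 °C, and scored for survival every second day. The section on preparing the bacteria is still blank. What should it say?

Comments: That section sets the severity of the challenge on which the whole comparison rests. A protective pathway can probably cushion partial loss of a vital function but cannot rescue severe loss, so under a harsh challenge, animals with and without it fare alike.

Here GCN-2 is the protection, and induction controls the loss of synthetase. The customary 1 mM IPTG can kill both strains equally early, and you would wrongly report that gcn-2 is irrelevant. At 0.25 mM, expect mutants to live roughly a tenth less than wild type. Titrate for partial knockdown:

1. Grow clones overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline, then subculture with ampicillin alone.
2. Pilot cultures at 0.1, 0.25 and 1 mM IPTG, fixing density and induction time (2–4 hours). Begin with plate IPTG matched to each culture.
3. Choose a dose that shortens wild-type lifespan by about 15–20%.
4. Run both strains on RNAi and identically induced empty vector, ideally at two doses, and compare their fractional losses of lifespan.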